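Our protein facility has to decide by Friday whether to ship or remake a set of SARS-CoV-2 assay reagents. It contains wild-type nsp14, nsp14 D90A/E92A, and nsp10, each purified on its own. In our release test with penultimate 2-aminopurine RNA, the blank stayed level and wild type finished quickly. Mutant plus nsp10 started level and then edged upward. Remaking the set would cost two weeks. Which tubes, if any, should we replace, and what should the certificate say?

Test every tube alone, including the mutant, and then test each nsp14 with nsp10. Keep the concentrations identical to your release test, include RNA without enzyme, and read long after wild type levels off.

If nsp10 or the mutant alone gives a rise comparable to their mixture, suspect RNase and repurify that component. If the rise appears only on mixing, the result supports catalysis by the complex, and remaking everything could simply reproduce it. Wild-type carryover would give that pattern too, so verify the construct and review any shared columns before shipping.

A flat mutant trace is an unsafe release requirement because this variant's inactivity is unsettled. It may give a lag and slow rise with your reporter, yet other groups find no cleavage by FRET or gels, even with plenty of enzyme. The reason is unknown, so check this lot by one of those methods as well.

On the certificate, state "activity detected" or "activity not detected" relative to enzyme-free RNA. List the substrate, concentrations, duration, detection limit, and single-protein results.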